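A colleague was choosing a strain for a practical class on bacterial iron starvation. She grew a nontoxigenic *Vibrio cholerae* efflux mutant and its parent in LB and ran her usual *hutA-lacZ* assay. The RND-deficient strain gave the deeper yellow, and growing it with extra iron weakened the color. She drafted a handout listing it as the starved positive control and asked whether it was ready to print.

The handout should wait, because neither observation establishes starvation. Without RND efflux, cells in LB activate CpxR, which induces *hutA* while other Fur-controlled genes hold steady. The apparent trigger is vibriobactin left inside the cell. Supplying iron shuts that stress response down, and so does deleting the synthesis gene *vibF*. Her paler tubes were therefore expected whether or not the cells lacked iron.

To qualify the control, she should add *irgA*, *tonB1* and *vibF* fusions and work out the fold difference from the parent for each. She should then assay *cpxR* deletions of both strains under the same conditions. The label is supported only if several fusions remain high without CpxR. More likely, *hutA* will stand alone and lose its increase, and the handout should then describe Cpx induction with no sign of iron limitation in LB.

A better positive control is the parent given about 130 µM dipyridyl for an hour. She should verify that this raises the whole panel, works without CpxR, and is prevented by equimolar iron.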